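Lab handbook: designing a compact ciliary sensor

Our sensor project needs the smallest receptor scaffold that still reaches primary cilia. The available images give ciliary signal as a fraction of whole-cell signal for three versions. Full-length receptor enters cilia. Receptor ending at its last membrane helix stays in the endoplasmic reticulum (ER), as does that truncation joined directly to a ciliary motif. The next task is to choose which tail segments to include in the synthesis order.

1. Check whether the cut removed a flanking lysine or arginine. These help seat the helix, so their loss can trap even a scaffold with a working motif.
2. If it did, restore that residue with and without the motif, and image both beside the existing truncations. ER exit may require the pair.
3. Postpone ordering longer tails, since their success would not identify what was needed.
4. Accept the short scaffold only if ciliary delivery exceeds an untargeted control. This repair rests on one receptor and may be partial.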